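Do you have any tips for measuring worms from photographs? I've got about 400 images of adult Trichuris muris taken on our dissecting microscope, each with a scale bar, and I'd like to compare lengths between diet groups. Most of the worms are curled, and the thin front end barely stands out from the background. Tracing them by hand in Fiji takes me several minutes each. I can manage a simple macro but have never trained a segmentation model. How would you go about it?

I'd use semi-automatic tracing with SNT, available through Fiji's Neuroanatomy update site. You click a few points and it follows the worm between them, letting you guide it through curls and crossings without training a model.

- Set the scale from the bar once per magnification, provided the zoom was fixed.
- Batch-process copies with a macro that takes the best colour channel, makes the worm bright on dark, subtracts background with a radius well above the body width, and applies a 1 to 2 pixel Gaussian blur. Try CLAHE or Tubeness for the faint anterior.
- Trace from tip to tip with filenames blinded, adding clicks at crossings and excluding broken worms by a preset rule.

Try 20 images spanning the diets first, comparing time and lengths with hand tracing. If SNT wanders, a spline-fitted segmented line of 10 to 15 clicks is quick when a macro measures, saves the ROI and opens the next image. Labkit followed by skeletonisation is worthwhile if thousands more are coming, but struggles where worms cross themselves. If the anterior is truly invisible, measure the thick posterior throughout and report it as such.

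Record sex, since females are longer, and treat the mouse as the replicate. Next time, photograph the worms on black with oblique lighting to bring out the thin end.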